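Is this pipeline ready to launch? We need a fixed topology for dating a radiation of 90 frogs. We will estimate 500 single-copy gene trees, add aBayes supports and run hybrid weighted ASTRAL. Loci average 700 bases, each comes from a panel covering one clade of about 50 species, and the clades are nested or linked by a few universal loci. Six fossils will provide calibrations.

**Best answer:** Look at how your gaps are arranged: they come in blocks that follow the structure you are trying to estimate. Two datasets with equally many empty cells can favour different methods when those cells fall in different places, so a percentage alone cannot choose your program.

You are missing about 44% of species per gene. Scattered at random, that would sit within the 20–60% range where hybrid weighted ASTRAL leads, well short of the 80% where it can lose to ASTRAL-III. With loci confined to clades, though, both programs deteriorate. The reason isn't known. Because you will fix the topology, you risk assigning careful dates to ancestors that never existed.

Change the summary step to support-weighted ASTRID before launching. It holds its accuracy with clade-restricted loci up to about 46% missing. Beyond that it is untested, so recount after your final filtering. Keep weak branches, rescale each aBayes value s to (3s − 1)/2, and make sure that imputation is on for any species pairs that never share a gene. It runs roughly a hundred times faster than weighted ASTRAL, so the change costs little. Compare its tree with the ASTRAL result, flag conflicting clades, especially those bearing fossils, and use the weighted ASTRID topology for dating.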